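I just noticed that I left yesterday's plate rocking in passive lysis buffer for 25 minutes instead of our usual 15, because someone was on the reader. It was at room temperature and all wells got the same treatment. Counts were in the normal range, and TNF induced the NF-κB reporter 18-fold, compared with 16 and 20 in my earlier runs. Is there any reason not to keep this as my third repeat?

No, keep it as your third repeat. Fifteen minutes is a working guideline for getting complete lysis, and both firefly and Renilla luciferase are stable enough in passive lysis buffer that another ten minutes at room temperature is unimportant. Every well had the same treatment, so any small change in signal would cancel out in the fold induction. Your results agree, with normal counts and an induction that falls between the other two runs.

Note the 25 minute lysis in your notebook and analyze the plate as usual. The three runs give a mean induction of 18-fold with a standard deviation of 2.

If the reader is ever tied up for hours, you can seal the plate and freeze the lysates at minus 20 °C, or minus 80 °C for longer storage. Just bring them fully to room temperature and mix before reading, since the luciferase reaction is sensitive to temperature.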